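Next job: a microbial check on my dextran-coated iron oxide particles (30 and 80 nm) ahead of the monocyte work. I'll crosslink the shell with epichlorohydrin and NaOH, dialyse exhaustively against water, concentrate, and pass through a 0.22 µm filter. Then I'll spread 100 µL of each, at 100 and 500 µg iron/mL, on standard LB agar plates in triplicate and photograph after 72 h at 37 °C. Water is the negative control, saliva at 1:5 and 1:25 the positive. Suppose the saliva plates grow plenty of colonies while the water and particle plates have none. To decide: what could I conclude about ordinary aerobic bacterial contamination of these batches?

The obvious reading is that both batches are free of detectable ordinary aerobic bacteria. The saliva shows that the plates and incubation support growth, and the water shows that my handling added nothing.

That would be undone if the particles stopped live bacteria from forming colonies. However, the highest dose puts only 50 µg of iron on a plate, spread thinly over roughly 20 to 25 mL of rich agar. Even if the particles stay near the surface, this is poorly soluble iron oxide inside a dextran shell, with little antibacterial activity at such a dose. To hide contamination it would have to suppress essentially every colony for three days, including on the plates given fivefold less. Epichlorohydrin and NaOH could kill bacteria, but exhaustive dialysis removes them, and any traces would be diluted again in the agar. Inhibition is therefore not a credible explanation, and blank plates are just what I would expect after 0.22 µm filtration.

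Triplicates sample 0.3 mL at each concentration, so zero colonies puts the count below roughly 10 CFU/mL in the suspensions as plated, at 95% confidence.

The obvious reading holds. I could record that neither the 30 nm nor the 80 nm batch has detectable contamination by aerobic bacteria that grow on LB at 37 °C, and count both as passing this check.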